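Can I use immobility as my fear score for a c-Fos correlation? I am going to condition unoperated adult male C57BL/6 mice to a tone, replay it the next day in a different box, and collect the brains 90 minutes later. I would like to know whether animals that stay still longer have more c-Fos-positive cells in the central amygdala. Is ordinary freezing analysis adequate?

Yes. Stillness becomes suspect when the GABAergic neurons of the central amygdala or BNST have been ablated bilaterally with diphtheria toxin A. That makes male mice epileptic over the following weeks, and a seizure in a new box can pass for freezing. Your mice are unoperated, so those neurons are intact throughout testing, and staining the tissue afterward cannot affect their behavior. Apply your usual freezing criterion, compare the tone with the pre-tone baseline, and count cells blind to the behavioral scores. Go ahead and correlate freezing with c-Fos as planned.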